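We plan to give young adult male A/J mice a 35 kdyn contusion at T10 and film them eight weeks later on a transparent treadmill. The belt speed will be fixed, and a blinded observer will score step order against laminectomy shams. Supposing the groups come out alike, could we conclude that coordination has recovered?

Your conclusion would rest on one inbred stock being normal at a task you haven't checked it on. Long-established lines carry quirks unrelated to the reasons for choosing them, and these get read as effects of the experiment. Mice of the Vgat-FlpO line, made for targeting inhibitory neurons, can have seizures after surgery even when no neurons are deliberately killed, possibly because of the inserted gene. Counting how many seize may then say little about added damage.

If your shams already step irregularly, injury likewise has little room to worsen the score, and you would call a lasting deficit recovery. On a treadmill this is only a suspicion, but on the CatWalk walkway uninjured A/J mice have a regularity index near 50% and abnormal paw placement. That is probably why those measures miss a mild contusion, which shows instead in paw support.

So a tie wouldn't establish recovery. Pilot sham and injured A/J mice on your belt at eight weeks, and demote any measure on which they look alike despite lower open-field Basso scores after injury. Include the percentage of time on only the forepaws or only the hindpaws, called girdle support, and the percentage on all four. On CatWalk, make these primary and secondary respectively. On the treadmill, let the pilot decide.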